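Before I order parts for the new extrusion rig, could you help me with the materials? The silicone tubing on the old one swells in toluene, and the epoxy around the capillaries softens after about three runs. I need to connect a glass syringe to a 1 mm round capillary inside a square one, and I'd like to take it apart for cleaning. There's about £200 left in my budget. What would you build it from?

I'd use PTFE tubing and a PEEK tee with compression fittings, which tolerate toluene at room temperature and unscrew for cleaning. These prices are rough.

1. Buy a few metres of 1/16 inch outer diameter PTFE or FEP tubing (£25).
2. Connect each syringe with a PEEK or ETFE female Luer adapter, preferably locking (£40 for two).
3. Choose a 1/4-28 tee with a bore above 1 mm (£40). The round capillary passes straight through into the square one, and the outer liquid enters from the side.
4. Seal with flangeless nuts and ETFE ferrules, adding a snug FEP sleeve over the round capillary (£40 with spares).
5. Give the square capillary a round collar of dual-wall PTFE/FEP heat-shrink (£25), since ferrules won't seal on corners. The lining melts around the glass, but needs a heat gun reaching about 350 °C. Match the ferrule to the finished diameter.

A square bore of about 1.05 mm will centre the inner capillary. Clamp everything to a plate so the tubing can't lever the glass, tighten gently, and leak test with isopropanol.

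If the collar weeps, bond the square capillary into a short stainless tube with heat-cured, chemically resistant epoxy and treat that as a replaceable cartridge. Avoid nitrile or EPDM seals and polycarbonate stopcocks, which toluene attacks.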